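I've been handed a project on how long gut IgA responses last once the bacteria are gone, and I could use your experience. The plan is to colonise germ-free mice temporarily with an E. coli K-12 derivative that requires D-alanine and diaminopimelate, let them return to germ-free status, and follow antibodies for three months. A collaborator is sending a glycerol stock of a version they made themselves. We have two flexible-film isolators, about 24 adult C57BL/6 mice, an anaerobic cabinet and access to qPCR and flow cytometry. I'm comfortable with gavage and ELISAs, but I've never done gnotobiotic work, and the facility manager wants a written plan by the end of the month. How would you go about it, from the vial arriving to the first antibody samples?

I'd validate the strain and run a small pilot first, because persistent colonisation would ruin the experiment.

1. Get the genotype. The standard strain, HA107, lacks both alanine racemases and asd. Streak yours with both supplements, bank stocks and confirm the deletions by sequencing.

2. Plate about 10^10 washed cells without supplements, and test each requirement separately. This misses growth on traces that the diet might supply, so also titrate each supplement alongside HA107. If escapers appear, or yours grows on much less, use HA107.

3. Agree sterile transfers, sterility monitoring and contamination procedures with the manager, and rehearse a port entry.

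4. Pilot the full dose in three or four mice, since culture tests can't guarantee clearance. Faeces should be culture-negative within about three days and stay negative. Use supplemented and unsupplemented media, aerobically and anaerobically, since survivors may still be auxotrophic and qPCR also detects dead bacteria.

5. Keep six controls in the second isolator and dose the remaining 14 or so. A typical course is six gavages of 10^10 washed CFU over two weeks. Check every inoculum for count, contaminants and escapers.

6. Confirm clearance with three consecutive negative cultures, then test weekly. Persistent growth means pausing and treating that isolator as colonised.

7. Collect faeces before dosing and weekly afterwards, expecting specific IgA around weeks three to four. Freeze weighed, clarified extracts, then measure binding by bacterial flow cytometry, normalised to total IgA by ELISA. Reserve terminal intestinal washes for the peak and three months.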